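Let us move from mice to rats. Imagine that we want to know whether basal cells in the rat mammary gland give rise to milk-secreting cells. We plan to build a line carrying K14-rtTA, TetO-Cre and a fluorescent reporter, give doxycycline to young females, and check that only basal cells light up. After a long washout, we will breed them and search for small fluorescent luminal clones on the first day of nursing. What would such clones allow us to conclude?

On their own, they would leave the origin open. In mice, this driver and Cre produce small luminal clones at lactation without doxycycline, although induced virgins show purely basal labeling. If stray K14 promoter activity during pregnancy is responsible, a rat construct might behave similarly. But leak varies among drivers, and our new line needs its own measurement.

So we keep several females with every transgene off doxycycline for life. We breed them alongside the induced rats and collect both groups on the same day of the same lactation. For each animal, we divide the number of luminal clones by the amount of epithelium examined. We also look for labeled basal neighbors, since a clone without them points toward recombination in the luminal layer.

Now compare the groups, counting each rat once. Similar rates suggest leak. A clear excess in induced rats earns two further tests: ruling out luminal labeling during the pulse, and tracing by an independent method. We will claim basal origin only if both succeed, and we put the undosed rats in the breeding plan today.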